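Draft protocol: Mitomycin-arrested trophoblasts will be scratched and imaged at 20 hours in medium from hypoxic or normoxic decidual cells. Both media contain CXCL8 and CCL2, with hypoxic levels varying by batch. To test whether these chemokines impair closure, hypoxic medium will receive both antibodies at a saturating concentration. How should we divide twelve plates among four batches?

Comments: Proliferation would be the usual objection, but the mitomycin deals with it. More important is that the blocker also removes what the healthy condition contains. If a response peaks at an intermediate signal, blockade can carry cells past the peak, and replication only makes the misleading negative more precise. All twelve plates could thus appear to clear the chemokines.

Trophoblasts probably migrate best with baseline CXCL8 and CCL2, so spend the first plates learning how to remove only the excess.

1. Measure both chemokines in each pair of media.
2. On one batch, titrate the antibodies singly and together in the scratch assay, using twofold steps from 0.125 to 2 µg/mL, plus zero.
3. Include both media at every dose, with matched isotype wells.
4. Select the lowest dose that approaches normoxic isotype closure without slowing normoxic wells.
5. Use the remaining plates to confirm that dose and its neighbours on the other batches, retitrating where chemokine levels differ.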